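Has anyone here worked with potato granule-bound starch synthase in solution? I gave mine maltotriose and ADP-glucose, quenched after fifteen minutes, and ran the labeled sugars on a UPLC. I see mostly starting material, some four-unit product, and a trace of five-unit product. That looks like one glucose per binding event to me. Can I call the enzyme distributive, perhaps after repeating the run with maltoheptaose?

You can say that only for very short chains. Barley's version also looks distributive there, yet accumulates seven-unit chains and seems processive from about eight, where activity roughly triples. Maltoheptaose would straddle such a boundary, confusing faster rebinding with retention.

That threshold isn't established for potato, so measure subsaturating rates at each length. Then run an acceptor of eight or more units, past any jump, beside a much longer maltotriose time course. Compare both with a distributive simulation using your rates at equal glucose incorporation, looking for early tails it cannot explain.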